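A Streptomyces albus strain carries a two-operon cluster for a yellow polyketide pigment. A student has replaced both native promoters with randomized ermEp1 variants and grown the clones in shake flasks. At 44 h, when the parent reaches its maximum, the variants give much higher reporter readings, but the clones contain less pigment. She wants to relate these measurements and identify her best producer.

A titer is everything made since production began, minus whatever has been lost. Ignoring losses and assuming a steady rate r between onset a and shutdown b, it follows that after onset

P(t) = r × [min(t, b) − a].

One harvest cannot separate these three unknowns. Although called constitutive, ermEp1 variants can move onset from around 12 h to around 24 h and postpone shutdown by days. At equal rates, such a clone would show (44 − 24)/(44 − 12), about 60% of the parent's titer, yet eventually overtake it. That delay has little evidence behind it, so measure your own.

To obtain a and b, assay pigment and dry biomass in triplicate every 12 h, more often between 12 and 30 h, through 96 h and onward to a plateau. The last negative and first positive samples bracket a. Rank clones at their individual maxima.

Nor does promoter strength fix r, which depends on both operons. Track each promoter as (reporter activity − promoterless activity) / dry biomass at matching times, and test balance using single replacements.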